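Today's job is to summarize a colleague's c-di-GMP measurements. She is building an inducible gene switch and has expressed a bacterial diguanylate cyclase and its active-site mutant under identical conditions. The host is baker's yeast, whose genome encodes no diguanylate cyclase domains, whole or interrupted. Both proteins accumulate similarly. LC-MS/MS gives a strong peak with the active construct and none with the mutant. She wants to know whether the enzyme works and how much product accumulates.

I'll quantify the active construct's peak against the standards and credit that product to the introduced enzyme. That means correcting for internal-standard recovery, dividing by the biomass extracted, and reporting the mean and spread of independent cultures.

Is there any reason to distrust the mutant as the negative? There would be in a bacterium whose annotated cyclases had been knocked out. Such cells can keep close to their original c-di-GMP, and a pseudogene's catalytic domain can contribute despite an upstream stop. Dead cyclase may then sink the level below detection, giving a falsely low baseline. The record on that is uneven, and in such a host I would find out by running an empty vector.

This yeast has no cyclase domains to begin with, even in broken genes, so there is no native production to suppress. Her comparison stands. I'll list the mutant as below the stated detection limit and tell her that the enzyme works, that production requires its active site, and how much accumulated under her induction conditions.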